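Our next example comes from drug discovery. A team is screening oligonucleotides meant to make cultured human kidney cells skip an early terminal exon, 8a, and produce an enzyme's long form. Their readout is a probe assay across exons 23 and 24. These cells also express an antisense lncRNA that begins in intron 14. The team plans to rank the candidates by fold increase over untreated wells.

Think about what goes into that denominator. At mouse cardiac Trdn, an internal antisense promoter also makes a sense RNA, with an unannotated first exon spliced to the host's remaining exons. If intron 14 does likewise, the probe counts that RNA in every well, and a strong oligonucleotide looks feeble. Assume those late exons are shared until stranded RNA-seq from these cells shows otherwise. Rank the candidates with a forward primer in exon 8, upstream of the internal promoter, and a reverse in exon 9. That product requires the very splice you want.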